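## One magazine measure can miss learning

Rats on the same Pavlovian food discrimination express their learning in different magazine measures. Comparing rewarded with unrewarded cues, some discriminate in entries or latency but barely in time spent in the magazine. Others discriminate in time but not entries. Scoring only time, or any single measure, can therefore label a learner as a nonlearner.

The likely explanation is response style: some rats enter and wait, some visit briefly, and some arrive sooner. In some rats, discrimination also fades from one measure during training while persisting in another.

## Where the measure matters

Disagreement occurs with both self-initiated and scheduled trials. On a simple discrimination, every measure detects learning in the average of a large group. There, time and latency agree fairly closely, though not in every rat, while entries track both only loosely.

In positive patterning, where a compound is rewarded but its elements are not, a small group's average can show learning in entries but not time, or the reverse. Rats with ventral striatal lesions can discriminate far worse than controls in time, while neither group clearly solves this task in entries.

With other strains, species or chambers, allow for disagreement.

## Score three measures

By default, analyze and report entries, percent time and latency. This adds statistical tests and does not settle which measure to trust when they conflict.

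For a supplementary index when cues differ in reward, z-score trial-level entries, percent time and reversed latency (cue duration minus latency) within each rat. Run one principal component analysis per rat and analyze the first component (PC1), signed so that higher means more responding.

PC1 recovers learners that single measures miss, but does not always beat the best raw measure. Its weights differ between rats, its false-positive control is unproven, and its larger group effects could partly reflect z-scoring.

Whether PC1 separates altered response style from impaired learning is also unproven. Whether a group difference persists or vanishes in PC1, get an independent test of learning before choosing either interpretation.

## Decide whether to add PC1

In existing late-training data, compute each rat's cue difference in all three measures, separately for odd and even trials.

If no disagreement repeats across halves, keep your planned measure and report the others.

If some rats miss the same measure in both halves while discriminating in another, compare PC1 with the mean of the three z-scores. Add that mean to your next experiment's analysis plan, unless PC1 separates the cues better.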